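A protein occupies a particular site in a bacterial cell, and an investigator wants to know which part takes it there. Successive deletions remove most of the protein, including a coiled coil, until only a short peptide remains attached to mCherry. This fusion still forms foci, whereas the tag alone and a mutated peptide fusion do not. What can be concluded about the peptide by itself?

Compare the peptide on monomeric superfolder GFP (lysine 206) with matched dimerizing versions (alanine 206, or tyrosine 149) at similar concentrations before claiming sufficiency.

To see why, suppose foci require both binding and pairing. The peptide supplies binding, and mCherry, on limited evidence, can supply the pairing lost with the coiled coil. Both existing controls remove binding, so both are diffuse whether pairing matters or not. Only varying pairing separates the possibilities. Foci with the monomer mean no added dimerizer is needed. Foci only with dimerizing fusions, while free tags stay diffuse, mean sufficiency when dimerized.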